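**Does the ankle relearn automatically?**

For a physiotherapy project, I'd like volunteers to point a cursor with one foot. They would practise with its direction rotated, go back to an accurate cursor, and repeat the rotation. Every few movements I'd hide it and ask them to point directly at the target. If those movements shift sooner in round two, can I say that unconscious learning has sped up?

**Best answer:** No. In adult arm reaching, such probes can climb sooner even though the final aftereffect falls. Support for that early gain is marginal and retrospective, but assume the risk applies to feet.

In both rounds, clamp the cursor 15° off target whatever direction the foot takes, and tell people to ignore it and point straight. Finish each with ten cursor-free cycles through the targets, then compare early shifts and aftereffects. Since washout feedback itself weakens later reach adaptation, add a group given equal accurate-cursor practice before its first clamp.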